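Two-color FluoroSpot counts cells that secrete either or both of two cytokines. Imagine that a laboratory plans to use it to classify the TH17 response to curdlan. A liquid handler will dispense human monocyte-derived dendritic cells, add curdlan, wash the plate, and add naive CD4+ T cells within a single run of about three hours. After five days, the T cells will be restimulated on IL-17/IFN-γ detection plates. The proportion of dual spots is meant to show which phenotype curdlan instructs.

A dual spot records what a cell secretes, but the automated run has already shaped that outcome by limiting dendritic cell priming to about 3 h. At that interval, curdlan-primed cells induce an IL-17+ population in which roughly three quarters also produce IFN-γ. At 48 h, the share is roughly one fifth. Spot counts may not reproduce these percentages exactly, but the difference develops in the culture, and changing the detector does not remove it.

The cause is an inadequate supply of active TGF-β from short-primed cells. This cytokine limits IFN-γ co-production, and its release depends on MMP14 and on integrin αvβ8, whose β8 subunit takes about 8 h to appear. The workflow should therefore be split across separate runs.

1. Add curdlan to the main wells 48 h before T cell addition. Stimulate control wells from the same donors 45 h later, giving them 3 h.
2. Apply one wash program to all wells, and dispense one naive T cell per dendritic cell.
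3. Supplement a set of 3 h wells with active TGF-β1 at 20 ng/ml, and a set of 48 h wells with anti-TGF-βRII at 5 µg/ml. Retain untreated wells for each interval.
4. Culture for five days, then restimulate equal numbers of viable T cells on the detection plates, at a density that keeps spots separate.
5. Add IL-17-only spots to dual spots to obtain all IL-17 secretors. Report this sum per cell plated, and report dual spots divided by this sum as the co-producing fraction.
6. Measure active TGF-β in parallel wells with reporter cells. ELISA after acid treatment gives total TGF-β, which is similar at 24 h whether or not the dendritic cells were stimulated.

Expect added TGF-β1 to reduce the short-primed fraction to about a fifth, and receptor blockade to lift the long-primed fraction to about two thirds. A majority of dual spots that disappears with TGF-β1 should not be called characteristic of curdlan. Program 48 h as the default, and label every classification with its priming time.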